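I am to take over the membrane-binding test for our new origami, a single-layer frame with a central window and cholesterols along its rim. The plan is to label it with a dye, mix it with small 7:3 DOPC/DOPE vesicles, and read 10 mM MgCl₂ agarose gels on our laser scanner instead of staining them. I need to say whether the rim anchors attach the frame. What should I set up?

I should test a frame without cholesterol before I interpret any shift. Largely single-layer origami can adsorb to these vesicles in magnesium, and the scanner will show a retarded band whatever is holding it. The ion likely links DNA to the headgroups, though I needn't settle that. The evidence amounts to gels judged by eye, and labs don't all agree, so I have to find out for this frame.

First, I will fold anchored and anchor-free frames in our normal Mg²⁺ buffer, which remains right for folding.

Second, I will exchange part of each into 50 mM HEPES, 500 mM NaCl, pH 7.6, with a 100 kDa centrifugal filter. I will prepare vesicles in that buffer too. Magnesium must also stay out of the loading mix, gel and running buffer. Keeping it and adding salt would be easier, but I can't assume that would suffice.

Third, I will look for intact frames by AFM. Mounting on mica can bring divalent ions back, so I also want a single sharp band in a lipid-free lane.

Fourth, I will run anchor-free frames with no lipid and with my top concentration, 0.5 mM, under both conditions. The normal buffer gets no extra NaCl, which might hide the adsorption. The magnesium-free gel will be 1.5% agarose in 0.5× TAE, run at 65 V for 1.5 hours in an ice-water bath. Under those conditions, working anchors should move the band progressively upward as lipid approaches 0.5 mM, while bare frames stay in place.

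The control will make the choice for me. If it doesn't shift in normal buffer, I will stay there. If it shifts in both, I will hunt for a different cause. If it shifts only with magnesium, and the exchanged frames are intact, I will measure anchoring in the magnesium-free assay.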